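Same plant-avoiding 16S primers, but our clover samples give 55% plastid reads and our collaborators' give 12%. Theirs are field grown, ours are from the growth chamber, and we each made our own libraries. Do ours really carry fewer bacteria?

Not necessarily. Chamber plants often do carry fewer bacteria, but plastid percentage also depends on library preparation and the tissue's plastid content.

- Compare polymerases first. Proofreading enzymes can remove the 3′ mismatches that exclude plastids, so use non-proofreading hot-start Taq or primers with a phosphorothioate bond between the last two bases. Not every primer and enzyme pairing is affected, so check whether the change lowers your plastid reads. Lower annealing temperatures also weaken discrimination.
- Compare tissue, washing and extraction, since grinding young leaves releases far more plastid DNA than sampling roots or leaf washes.

The quickest test is to swap about six extracts each way and make libraries as usual. If the percentage follows the lab, it's the library preparation. If it follows the extract, it's the plants or the extraction.

To measure load itself, process both sets identically, adding a known amount of a foreign bacterium to weighed tissue before extraction, and compare bacterial reads relative to that spike.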